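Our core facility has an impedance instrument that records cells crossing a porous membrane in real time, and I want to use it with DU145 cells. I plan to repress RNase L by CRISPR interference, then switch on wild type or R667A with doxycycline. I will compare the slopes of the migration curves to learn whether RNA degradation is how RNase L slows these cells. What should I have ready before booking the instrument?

Above all, have a second kind of inactive mutant ready. In depleted DU145 cells, R667A fails to suppress migration, but Y312A, altered at a contact with the activator 2–5A, suppresses it like wild type. Both lack visible rRNA cleavage in stimulated HeLa cells. The evidence goes no further than this one variant, but even a very precise R667A curve cannot show you a rescue that another mutant would give.

1. Build inducible lines for empty vector, wild type, R667A and Y312A, and run them together with the same doxycycline exposure. Don't substitute the double activator-binding mutant K240/274N, which fails to rescue.

2. Blot each line at the time you would load the plate. A mutant that fails is informative only if its level is comparable to wild type.

3. Transfect parallel induced cultures with poly(I:C) and examine their rRNA. It is possible that Y312A cuts weakly or selectively in prostate cells, so HeLa behavior is no substitute. If a rescuing mutant shows activity, move to another variant.

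4. Make a line expressing residues 1–335, which retains all the ankyrin repeats and omits the nuclease domain. Look for the same change in slope, relative to vector, that full-length protein gives. This fragment suppresses androgen signaling when overexpressed alongside endogenous RNase L, but whether it slows migration remains to be seen. Avoid trimming further, since E265X rescues neither phenotype. A fragment that fails doesn't demonstrate a need for cleavage.

5. Confirm any fragment rescue in a true knockout. CRISPR interference can leave some endogenous enzyme, which might assist the fragment.

If the differently disabled mutants all track the vector curve, carry on with a catalytic requirement as a reasonable, unconfirmed model. If only Y312A rescues, leave the question open. If it rescues with no detectable cleavage and the fragment works in the knockout, conclude that RNase L slows these cells without needing catalysis.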